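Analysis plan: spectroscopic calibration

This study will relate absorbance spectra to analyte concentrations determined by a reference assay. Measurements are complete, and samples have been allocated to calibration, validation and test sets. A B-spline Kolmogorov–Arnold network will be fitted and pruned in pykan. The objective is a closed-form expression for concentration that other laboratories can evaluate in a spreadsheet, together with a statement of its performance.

Symbolic conversion can vary between identically seeded runs even when the network reproduces, so a single extraction will not be accepted.

We will run ten seeds. Three, including the weakest and the publication candidate, will each be repeated six times, spanning shared and fresh processes, with network agreement confirmed. Every expression will be archived on creation. Each conversion will directly follow a full calibration forward pass and precede 200 steps of joint constant refitting without sparsity regularisation.

Validation records will comprise term count, network and printed-expression accuracy, and fidelity: 1 − Σ(e − n)²/Σ(n − mean(n))², with e denoting expression predictions and n network predictions. Fidelity under 0.5 will constitute failure. Because that threshold is weakly supported, accuracy will also govern selection.

A Chebyshev, power or Gaussian radial network, selected by cross-validation and seeded before initialisation, will provide a conversion-free candidate. Its inputs will be scaled to [−1, 1] from training ranges, with excursions clipped and flagged.

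Selection will precede testing. We will report coefficients, seed and test score, with separate within-seed and between-seed medians, ranges and failure counts.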